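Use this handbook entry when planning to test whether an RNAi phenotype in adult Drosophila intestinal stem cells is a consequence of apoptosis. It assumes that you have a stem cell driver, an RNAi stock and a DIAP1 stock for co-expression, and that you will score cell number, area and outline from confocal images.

1. Include a DIAP1-only group, using the same line and driver. DIAP1 alone makes these cells larger, so ordinary controls cannot establish persistence. Why does it happen? The reason is unknown, and could lie in DIAP1, the insertion site or the stock's background. You need this control whichever applies.

2. Induce and image it alongside age-matched driver-only, knockdown and combined groups. The effect is known for one line with esgSu(H), in mated female posterior midguts at 29°C. A larger fraction of big cells than in driver-only guts shows that your line shares it.

3. Compare areas between the two DIAP1 groups. Only additional enlargement with the knockdown supports persistence. A tie is inconclusive, because DIAP1 might have substituted its own enlargement.

4. For shape, consider comparing cells of like size, since convolution increases with area even without DIAP1. Also report all cells, because selection can trim away real effects.

5. Interpret counts normally when DIAP1 alone leaves them unchanged. Base every size or shape verdict on the group from step 1.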